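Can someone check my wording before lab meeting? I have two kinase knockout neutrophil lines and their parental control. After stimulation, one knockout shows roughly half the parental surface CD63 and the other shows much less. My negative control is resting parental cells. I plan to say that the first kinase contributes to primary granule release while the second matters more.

You can't tell yet, because both lines might release nothing. With some signaling defects, half-strength CD63 accompanies a total loss of myeloperoxidase secretion, whereas with others the two agree. CD63 has other routes to the surface. Few perturbations have been checked, so test yours.

Collect medium from equal numbers of viable cells, resting and stimulated, for all three lines. Each needs its own resting sample because kinase loss can lower CD63 before stimulation. Run a myeloperoxidase ELISA and compare 100 × (1 − knockout increase / parental increase) over three or more independent repeats.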